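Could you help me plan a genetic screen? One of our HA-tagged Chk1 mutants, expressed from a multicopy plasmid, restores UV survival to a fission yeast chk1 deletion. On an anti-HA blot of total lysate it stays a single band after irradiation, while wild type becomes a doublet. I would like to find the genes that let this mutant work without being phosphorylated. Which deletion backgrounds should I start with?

Before choosing backgrounds, find out whether there is a bypass to explain. Weak phosphorylation can accompany full survival, and with multicopy expression the shifted fraction may be too small to see. Your doublet proves only that wild-type levels are detectable.

Grow the mutant, wild type, S345A and empty vector. Leave half of each untreated, give the rest 100 J/m² on filters, and allow recovery in medium until wild type is strongly phosphorylated. Lyse cold with phosphatase and protease inhibitors. Rotate 10 mg of protein with mouse anti-HA for an hour at 4°C, then with 50 µL of protein A beads for another hour. Wash three times and boil in 120 µL of 2× Laemmli buffer. Blot 55 µL for phospho-S345 and 55 µL with rabbit anti-HA.

A reproducible induced phospho-band, however faint, removes the premise of your screen. Its absence counts only with recovery comparable to wild type, a wild-type response and blank negative controls. Even then, other sites remain untested. I would also integrate the allele before screening, since its rescue may require multiple copies.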